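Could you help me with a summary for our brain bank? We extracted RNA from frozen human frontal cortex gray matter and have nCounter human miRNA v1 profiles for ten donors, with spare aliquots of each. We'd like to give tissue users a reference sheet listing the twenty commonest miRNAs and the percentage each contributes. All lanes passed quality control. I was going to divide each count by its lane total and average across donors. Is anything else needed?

Look up miR-124 in your unfiltered data first. Cortex should contain a lot, but v1 can fail to register it. That warning rests on limited evidence from induced neurons, so establish whether it applies to your tissue. An omission would drop a major entry from the sheet and overstate all the others, even with perfect lane controls.

1. List the expected brain miRNAs. Run qRT-PCR on your spare aliquots for miR-124 and any others with little or no signal.

2. Include at least two anchors with solid readings on both platforms, perhaps miR-9 and miR-103, plus a few comparison miRNAs. After positive-control normalization, their between-donor fold changes should match ΔΔCq against 5S rRNA.

3. Where an abundant species was missed, multiply each anchor's count by 2^(anchor Cq − target Cq), donor by donor, and average those estimates.

4. Put that value in place of the failed one before calculating totals, percentages and the top twenty. Mark it as qPCR-derived.

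5. Give the range across anchors and check whether the order depends on which you use.

Since people will quote this sheet, calibrate target and anchors with synthetic standards or call the percentages approximate.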